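An environmental chemist would naturally assume that pollutant extracted from a silicone sampler had been dissolved in the silicone. A sheet left in animal tissue, however, takes up a little fat, and the fat brings its own pollutant. The silicone's concentration comes out too high. Whenever a collecting step is less selective than supposed, the target is credited with whatever its companions contribute.

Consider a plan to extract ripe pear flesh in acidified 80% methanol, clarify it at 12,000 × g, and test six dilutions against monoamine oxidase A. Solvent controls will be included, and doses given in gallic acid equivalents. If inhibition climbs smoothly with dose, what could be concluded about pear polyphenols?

The solvent is trusted to collect one kind of material, just as the sheet was. Inhibition stands where total pollutant stood, and any co-extracted inhibitor would act like the fat. A smooth curve offers no protection, because all the ingredients are diluted together.

In apple, this extraction retains substantial thaumatin-like protein, and the protein fraction inhibits monoamine oxidase A. Tissue water probably weakens the solvent enough for this sturdy protein to stay dissolved. For pear, this is only a suspicion, but the result would establish no more than that the extract inhibits. Naming polyphenols could exaggerate their role.

To go further, run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE with Coomassie staining. Apple's band lies near 33 kDa, but inspect the whole lane. If protein appears, avoid correcting by its amount, as one would for fat, because inhibition may not be additive. Separate it by non-denaturing gel filtration, assay the protein and phenolic pools against matched buffer, and base any polyphenol claim on pools that lack the band.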